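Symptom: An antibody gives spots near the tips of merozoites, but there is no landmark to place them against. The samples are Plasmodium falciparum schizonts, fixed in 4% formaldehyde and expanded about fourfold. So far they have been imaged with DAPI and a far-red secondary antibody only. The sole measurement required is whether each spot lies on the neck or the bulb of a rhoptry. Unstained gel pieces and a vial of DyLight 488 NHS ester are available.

In expanded infected red cells, the structures picked out by DyLight 488 NHS ester depend on the solution carrying it. Plain PBS brings out concentrations of protein, while PBS containing 3% bovine serum albumin (BSA) brings out the host, parasite and nuclear membranes.

Leaving out BSA therefore causes trouble when you need cell outlines, or a nuclear rim to subtract from DAPI so that crowded nuclei separate. Here the only landmark required is the rhoptry, which is protein-dense. The customary stain in plain PBS is the right one.

1. Return an unstained piece to PBS and block it for 30 minutes in 3% BSA.
2. Apply the primary antibody as before, then wash. The earlier block will not switch the pattern, because that takes BSA in the dye mixture itself.
3. Prepare the NHS ester at 10 µg/mL in plain PBS with DAPI and the far-red secondary. Make sure you have not picked up the blocking buffer by habit.
4. Rock the piece gently in this mixture for 2.5 hours at room temperature, protected from light.
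5. Give it three 10-minute washes in PBS with Tween-20, then let it swell again in water.
6. Acquire Airyscan or equivalent stacks with slices 0.2–0.3 µm apart, covering each merozoite tip completely.
7. Find the paired, club-shaped rhoptries in the counterstain. Overlay the antibody channel and assign each spot to the narrow neck, the wider bulb or neither. No channel subtraction is needed.
8. Write the diluent into the image record so that later readers know how to interpret the contrast.

Before staining the remaining pieces, confirm in single slices that you can tell necks from bulbs. Faint cell borders are expected with this preparation and are no reason to repeat it.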